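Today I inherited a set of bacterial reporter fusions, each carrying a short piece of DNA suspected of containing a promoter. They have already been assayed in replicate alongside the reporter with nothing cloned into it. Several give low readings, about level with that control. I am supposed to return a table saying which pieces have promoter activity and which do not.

First I need a twin of each low-reading fragment, identical except for point mutations disabling every candidate −10 element facing the reporter. That twin supplies the background. The empty reporter cannot, because inserted DNA may push background down while a faint promoter lifts the total back to the control's level. Extra replicates would only sharpen the wrong comparison.

I will assay each pair together, subtract twin from original, and score a reproducible loss on mutation as activity. Any low-reading fragment still lacking its twin goes into my table as "unresolved."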